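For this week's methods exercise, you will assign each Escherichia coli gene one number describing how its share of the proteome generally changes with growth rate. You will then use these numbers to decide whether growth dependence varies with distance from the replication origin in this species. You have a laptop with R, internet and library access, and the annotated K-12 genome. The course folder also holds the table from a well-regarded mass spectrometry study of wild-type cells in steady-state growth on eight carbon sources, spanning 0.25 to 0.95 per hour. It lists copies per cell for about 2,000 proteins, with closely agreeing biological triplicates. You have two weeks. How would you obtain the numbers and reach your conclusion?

The quick route is to fit a slope for each protein in the course table and plot it against distance from the origin. I want to see what that number would contain.

It starts as copies per cell, and faster cells are bigger, so most counts rise. Multiplying by molecular mass and dividing by the sample total removes that problem. Measurement noise seems minor given the triplicates, and a nearly fourfold range of growth rates is enough for fitting.

But every culture reached its growth rate through a change of carbon source. I know that poor carbon raises cyclic AMP signalling and catabolic proteins, whereas nitrogen limitation tends to lower many of them. Ribosomal share rises with growth across nutrients, yet also rises when translation inhibitors slow growth. A gene's slope can therefore change sign depending on why growth changed. Triplicates cannot reveal this, and they also share one strain and one laboratory's methods.

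Would those peculiarities average out along the chromosome? They might, but related genes cluster, and many translation genes lie in the origin's half. Overlapping replication rounds make a real positional trend plausible, so a carbon-specific pattern could look convincingly like the expected answer. The table also omits over half the genes. With two weeks and library access, I have no reason to rest a claim about the species on it.

I'll spend the first week collecting independent proteome datasets with measured growth rates, covering carbon limitation, other nutrient limitations and translation inhibition. After matching identifiers and converting to mass fractions, I'll fit log share against growth rate within each series. Each gene gets its average slope, weighting the kinds of limitation equally, while unmeasured genes stay missing.

Then I'll regress those numbers on the shortest distance around the chromosome to the origin, judging significance by rotating the gene map so neighbours stay together. I tentatively expect a weak decline with distance, but I'll call it general only if it recurs across laboratories and ways of limiting growth.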